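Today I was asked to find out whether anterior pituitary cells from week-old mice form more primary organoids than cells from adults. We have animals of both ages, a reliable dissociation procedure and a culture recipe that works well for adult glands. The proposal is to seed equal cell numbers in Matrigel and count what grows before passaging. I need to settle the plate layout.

If I use only the adult recipe, its many factors will suppress neonatal outgrowth and make the ages look falsely alike. I will therefore split every preparation between complete medium and our supplemented base containing just RSPO1, EGF, p38 inhibitor and cholera toxin at the usual doses. With at least three preparations per age, I will compare ages within each medium, treating the reduced one as primary. Neonatal yield should climb steeply while adult yield stays similar. The evidence is limited, so I will verify both before trusting the ratio.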